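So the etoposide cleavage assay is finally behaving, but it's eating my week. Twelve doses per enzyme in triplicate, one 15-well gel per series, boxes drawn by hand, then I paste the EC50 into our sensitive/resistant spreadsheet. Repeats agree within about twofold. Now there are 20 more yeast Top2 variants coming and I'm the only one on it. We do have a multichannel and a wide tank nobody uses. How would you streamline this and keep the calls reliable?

I'd screen every variant at four doses and save full curves for the unclear ones, but add maximum cleavage to your spreadsheet first. EC50 is relative to each enzyme's own plateau, so a variant that barely cleaves can have a normal or lower EC50 and be miscalled sensitive.

Use your existing curves to choose the doses, roughly 0.3, 1, 3 and 10 times the wild-type EC50, plus DMSO, making sure the top dose reaches the plateau. Recheck your old sensitive calls for low plateaus, then check that the corrected calls hold using only those points.

Prepare drug dilutions in strip tubes, make one master mix, match enzyme amounts, and start and stop reactions with the multichannel. Run the wide tank with two combs, ideally at multichannel spacing, with wild type in each tier and a known resistant variant on each gel. Two independent runs of 20 variants come to 200 lanes plus controls, instead of over 700.

Save one set of lane boxes in ImageJ's ROI Manager, nudge it onto each image, and paste the measurements into a sheet that calculates DMSO-subtracted percentage cleavage, without scaling to each variant's maximum. Record top-dose cleavage relative to wild type and the approximate dose shift, marked as screening values.

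Fix the rules beforehand. I'd call a variant resistant if both runs show at least a fourfold rightward shift or fivefold less top-dose cleavage, and sensitive only if the shift is within twofold and top-dose cleavage matches wild type within your repeat scatter. These are working cutoffs, so give anything intermediate or discordant the full triplicate series and report smaller plateau losses as partial responses. Check relaxation activity for any variant with little cleavage, since a dead prep looks resistant. Try one wide gel with known enzymes before committing the new ones.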